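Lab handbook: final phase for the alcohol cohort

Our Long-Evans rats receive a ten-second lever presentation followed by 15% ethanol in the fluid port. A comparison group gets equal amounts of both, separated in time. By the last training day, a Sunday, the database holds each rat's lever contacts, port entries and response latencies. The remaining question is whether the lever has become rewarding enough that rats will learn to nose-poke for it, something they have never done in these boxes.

1. **Reserve Tuesday through Friday for four tests.** This matters most. Although Tuesday suffers least from extinction, an ethanol cue may produce a preference only midweek or on Friday. Controls cannot protect you from stopping too soon.

2. **On Sunday, label the sign-trackers from their lever engagement.** The effect may be theirs alone, and a whole-group mean can hide it.

3. **On Monday, swap the port for two apertures.** Brief exploration is optional. Log pokes but withhold lever and ethanol, which keeps the contingency new and the cue unextinguished. No best duration is known, so pilot one that reduces poking without abolishing it. Keep all four tests, since habituated rats can still show nothing on Tuesday.

4. **Assign active sides using any Monday counts.** This balances existing biases.

5. **Test daily with no ethanol, so that the lever is the only payoff.** Active pokes one to three each earn it for 2.5 seconds, and later pokes earn it on variable-ratio 2. Inactive pokes earn nothing. Time 30 minutes from the first active poke, and remove nonstarters at 60 minutes.

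6. **Compute (active − inactive) for paired rats, less (active − inactive) for unpaired rats.** This isolates what pairing added. Analyze group, aperture and session in one model, with corrected comparisons chosen beforehand, including sign-trackers against their paired cohort mates.

7. **Graph both apertures across the week.** Preference can come and go, although one significant day beside a nonsignificant one does not demonstrate change. Nor do falling, diverging counts prove that novelty masked anything, since gradual learning could produce them.

8. **Report earned-lever contacts separately.** They show attraction without establishing reinforcement. Correlate sign-tracking with pokes within groups, because pooling can exaggerate the link.

9. **Check when the effect appears in our boxes.** Only one laboratory's ethanol work underlies the delay. Others commonly obtain food-cue effects in one session and report no habituation.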